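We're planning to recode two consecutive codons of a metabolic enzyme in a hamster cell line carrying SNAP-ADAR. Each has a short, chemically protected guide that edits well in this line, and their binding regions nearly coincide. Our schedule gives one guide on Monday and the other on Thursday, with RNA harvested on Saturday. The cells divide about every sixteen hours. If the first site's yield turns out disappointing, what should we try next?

Poor uptake in hamster cells would be the common guess, but each guide already works in your line.

I would question the gap, which treats a shared target as something that one reagent must clear before another arrives. Where binding is fleeting and only the modification endures, such a gap buys little, and it lets modified molecules be replaced by new ones.

In HeLa cells these guides probably bind just briefly, and editing falls off after about three days of rapid growth. I suspect that both apply to your line. Monday's edit would be five days old at harvest, so a low yield could reflect turnover and dilution. Reading it as one guide displacing the other might persuade you to widen the gap and lose still more.

Next, put both guides into the same transfection, each at its validated dose, and harvest within two days. Overlap need not cause competition, but that needs checking in a new cell type. Include each guide with a remote, enzyme-recruiting partner at the same total dose. If the shared site is no obstacle, the yields should match, and you can drop the Thursday delivery. Return to staggering only if the overlapping combination is specifically worse.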